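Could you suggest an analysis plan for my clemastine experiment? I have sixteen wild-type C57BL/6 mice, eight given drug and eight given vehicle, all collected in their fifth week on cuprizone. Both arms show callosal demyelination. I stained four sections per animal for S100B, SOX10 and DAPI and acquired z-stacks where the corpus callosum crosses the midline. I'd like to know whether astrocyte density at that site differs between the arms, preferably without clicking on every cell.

Most people would start with an automated count of S100B-positive, SOX10-negative nuclei, and that is what I recommend for you. It runs into trouble when fields lie out in the lateral callosum, where S100B may be absent from around a third of astrocytes and changes in expression can masquerade as changes in number. You imaged the midline during demyelination, where it labels almost all GFAP-positive cells. Your existing stain suits the question.

Begin by coding the filenames so that you cannot tell drug from vehicle. Outline the callosum in each stack, using a box of constant width centered on the midline, and make sure the sections represent matching rostrocaudal levels.

Next, segment the DAPI channel in three dimensions. Demyelinated tissue is crowded, so inspect the masks for touching nuclei that have been fused. Apply one consistent rule to nuclei cut by the edges of the volume.

Measure S100B and SOX10 inside every mask. Because S100B occupies the nucleus as well as the cell body, the nuclear mask is all you need. Set thresholds by the same rule throughout, keep the S100B-positive objects, and discard any that also contain SOX10, since those are oligodendroglia.

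Before running the whole batch, ask a colleague to pick several coded stacks from each arm for you to score by eye. Look especially for software errors that are more common in densely packed fields. Adjust the segmentation if necessary, and fall back on hand scoring if it still disagrees.

Finally, divide each animal's total count by its total sampled volume. That gives you eight values per arm, which you can compare with Welch's t-test if their distributions look reasonable. Show the individual mice and the difference with its confidence interval, and describe the outcome as the density of S100B-positive astrocytes at the callosal midline.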